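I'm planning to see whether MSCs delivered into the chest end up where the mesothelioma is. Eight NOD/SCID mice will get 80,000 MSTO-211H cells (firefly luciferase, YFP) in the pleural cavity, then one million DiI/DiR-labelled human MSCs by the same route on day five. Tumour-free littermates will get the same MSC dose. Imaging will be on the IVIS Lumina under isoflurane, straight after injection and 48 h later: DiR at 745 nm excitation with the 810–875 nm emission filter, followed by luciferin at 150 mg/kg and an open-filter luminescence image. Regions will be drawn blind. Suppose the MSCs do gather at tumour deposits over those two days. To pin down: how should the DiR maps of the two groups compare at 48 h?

Only the tumour-bearing mice carry luciferase and YFP, so reporter light leaking into the DiR channel would look like homing. However, YFP absorbs near 515 nm and emits near 530 nm, so it is effectively invisible with these filters. Luciferase needs luciferin, which is given after the DiR image, and the dose from 48 h earlier will have cleared. Neither reporter will contribute meaningfully.

At 48 h, tumour-bearing mice should show DiR concentrated in patches that overlap the luminescent deposits, more focal than straight after injection. Tumour-free littermates should show a more diffuse pleural signal without that tumour-matched pattern. Total chest fluorescence may be similar, since both received the same dose.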